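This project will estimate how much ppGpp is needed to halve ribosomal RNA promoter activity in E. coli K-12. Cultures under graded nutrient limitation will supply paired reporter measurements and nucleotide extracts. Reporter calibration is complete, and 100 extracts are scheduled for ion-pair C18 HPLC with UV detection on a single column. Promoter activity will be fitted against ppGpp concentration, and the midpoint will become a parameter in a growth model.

Fitting unchecked peak areas could place the midpoint too low. Long before a column wears out, sometimes within 30–50 injections, ppGpp can develop a flat component that escapes integration. Divalent metal buildup is the inferred cause.

We will therefore clean the column, once its pH tolerance is verified, every 20 injections. The sequence will be 20 mL of 5% acetonitrile, 25 mL of 50 mM EDTA at pH 8.0, and immediately 30 mL of 5% acetonitrile, followed by organic washing and ion-pair re-equilibration. Because onset may vary between systems, every tenth injection will be a ppGpp standard, and any distortion will shorten the interval.

Washing does not ensure that the curve's low end is measurable. If extracts spiked at those concentrations cannot be quantified, ppGpp will be measured separately by strong anion exchange in 0.36 M ammonium phosphate, pH 3.4, with 2.5% acetonitrile, at 252 nm.

Cells will be rapidly filtered into cold acetic acid. Before fitting, concentrations will be divided by ppGpp recovery, calculated from pre-extraction spikes as (spiked area − unspiked area) / pure standard area.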